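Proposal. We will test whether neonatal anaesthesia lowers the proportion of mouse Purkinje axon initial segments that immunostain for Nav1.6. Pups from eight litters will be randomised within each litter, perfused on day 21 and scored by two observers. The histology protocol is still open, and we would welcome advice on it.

Review. Litter effects are the obvious concern, but your randomisation handles them.

I am more interested in your reliance on a probe reaching its site in preserved tissue. Covered targets read as missing ones. Nuclear HIV-1 capsids, for instance, can appear to have fallen apart when a host protein is merely shielding them from antibodies. Paraformaldehyde probably shields Nav1.6, and not necessarily equally across groups, so you could report an injury that never occurred.

A shortfall in mutant mice can vanish on switching to glyoxal and a better antibody, so adopt both from the outset. After PBS, perfuse with 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0), and postfix overnight. Identify segments by the enclosing Kv1.2-positive pinceau, confirming that it survives treatment, because ankyrin-G is hard to interpret against the granule layer. Before comparing groups, establish an antibody and dilution that label almost every control segment.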